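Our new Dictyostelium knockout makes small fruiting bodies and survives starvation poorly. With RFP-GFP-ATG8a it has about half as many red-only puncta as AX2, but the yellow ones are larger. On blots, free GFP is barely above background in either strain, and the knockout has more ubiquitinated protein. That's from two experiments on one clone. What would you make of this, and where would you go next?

My best bet is a partial autophagy defect, which fits the development, survival and ubiquitin results. The large yellow puncta may be reporter trapped in ubiquitinated aggregates, common in Dictyostelium autophagy mutants, or else stalled autophagosomes or poorly acidified autolysosomes. Free GFP is uninformative here because AX2 gives almost no signal either. This reporter can lose ATG8a and leave RFP-GFP in one piece, so recheck your blots for a band near 54 kDa, below the 70 kDa intact fusion.

First, confirm the phenotype in two independent clones and rescue it by re-expressing the gene. Aim for three experiments, scored blind at matched reporter expression, with an atg1 null as your blocked control.

Meanwhile, stain for ubiquitin and film the puncta. Persistent, irregular, ubiquitin-positive lumps suggest aggregates, especially if ubiquitin is also enriched in the Triton-insoluble fraction. Lingering cups suggest failed closure, while rings that stay yellow point to fusion or acidification. If that is ambiguous, try electron microscopy.

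For flux, compare untreated cells with cells given two successive two-hour pulses of about 100 mM NH4Cl, which slows proteolysis enough to preserve the cleavage product. Titrate in AX2 first, since too much blocks cleavage. If the 54 kDa band also reacts with anti-RFP and drops in the atg1 null, score it as a fraction of cleaved plus intact reporter. Otherwise, switch to free GFP release from GFP-PgkA or GFP-Tkt-1. Reduced cleavage that recovers on rescue would make a convincing case.

Use young cultures plated at equal density for development, since both culture history and density affect fruiting body size.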